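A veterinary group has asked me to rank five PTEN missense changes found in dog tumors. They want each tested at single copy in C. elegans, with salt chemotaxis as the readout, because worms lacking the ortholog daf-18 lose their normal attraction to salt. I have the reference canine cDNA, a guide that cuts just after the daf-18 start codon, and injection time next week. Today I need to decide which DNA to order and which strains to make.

My instinct is to exchange only the reading frame, but that could cost me the project. Human PTEN placed between the daf-18 promoter and daf-18 3′ UTR can be correctly inserted and transcribed yet behave like a deletion, although one copy can rescue in another layout. I could wrongly decide that the dog protein is useless in worms.

I will therefore order the arrangement that works for human PTEN: native promoter, GFP::T2A, in-frame cDNA with its stop codon, unc-54 3′ UTR, and a loxP-flanked cassette carrying neomycin resistance and pharyngeal GFP. It may simply make more protein, but that is unproven and the responsible part is unknown, so I am copying everything. Support comes from one human gene, and my reference strain must show whether it carries over.

The remaining work goes in this order.

1. I will integrate using my guide and roughly 500 bp arms flanking the worm reading frame, leaving the cassette in.
2. The same guide and arms, without the cDNA, will give me a matched null.
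3. I will assay reference, null and wild type on one day, using overnight gradients from 50 mM NaCl plugs and 100–200 adults per plate for 40 minutes. Each plate supplies one replicate of (A−B)/(A+B), with A counted in the salt zone and B in the control zone. Partial rescue will do if the gap from the null comfortably exceeds plate scatter.
4. If rescue fails, I will overexpress the cDNA in the relevant neurons from an extrachromosomal array. Rescue there would send me back to the expression design, whatever RT-PCR says.
5. Once the reference works, I will compare identically built variants against it, including inactive G129E, which should resemble the null.

A question about native UTR regulation would need another design. If the dog protein cannot work with worm partners, I will edit conserved daf-18 residues instead.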